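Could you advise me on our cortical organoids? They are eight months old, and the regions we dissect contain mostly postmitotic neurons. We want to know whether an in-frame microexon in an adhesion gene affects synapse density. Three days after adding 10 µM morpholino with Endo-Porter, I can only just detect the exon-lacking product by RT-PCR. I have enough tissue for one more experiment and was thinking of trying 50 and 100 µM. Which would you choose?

Give 10 µM at least four weeks, with weekly redosing in one arm, before trying either. In mature retinal organoids, a weak start can grow to around a third of transcripts in a month, or above half with weekly treatment, whereas toxicity climbs from roughly 25 µM. Your nondividing neurons may respond similarly, but that is an extrapolation from sparse evidence, so let this run test it.

First confirm that your tissue tolerates 10 µM by measuring lactate dehydrogenase in the medium. Divide the organoids between one dose and four weekly doses, with same-age control oligo groups and identical, recorded feeds. Sample on days 7, 14 and 28, scoring percent skipping as 100 × skipped / (skipped + full-length). A rising series tells you that day three was premature. If it is rising but still too low, continue treatment.

Back up the gel with quantitative PCR for exon-containing and total transcript, and blot for the protein. Count synapses at the end, alongside an all-isoform knockdown, since reduced protein alone could change their density.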